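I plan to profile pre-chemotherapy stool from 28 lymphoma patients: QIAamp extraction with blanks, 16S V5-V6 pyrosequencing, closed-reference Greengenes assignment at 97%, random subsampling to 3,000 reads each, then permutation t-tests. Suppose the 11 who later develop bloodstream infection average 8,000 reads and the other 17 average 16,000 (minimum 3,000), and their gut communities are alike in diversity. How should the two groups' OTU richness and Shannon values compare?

The two groups should have about the same OTU richness and Shannon values, differing only by ordinary variation among patients. The permutation tests will most likely be nonsignificant, with the usual 5% chance of a false positive per test at that threshold.

The twofold gap in depth deserves a moment's thought, because 16,000 reads will detect more rare OTUs than 8,000, and you assign taxa before subsampling. However, closed-reference assignment matches each read independently against a fixed database, so a read's OTU does not depend on how many others were sequenced. Drawing 3,000 assigned reads at random from a large library is then statistically equivalent to drawing them from a smaller library of the same community. An OTU at 0.01% abundance, for example, has roughly a 26% chance of appearing in either case. The extra OTUs seen in the deeper libraries confer no advantage once you subsample.

Richness is the measure most sensitive to depth, and subsampling equalises that effort. Shannon diversity depends mainly on the commoner taxa and is usually close to stable by 3,000 reads. As every sample reaches your threshold, no patients are lost from either group.

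Calculate both measures from the subsampled table, describe richness as observed OTUs per 3,000 reads, and report each group difference with its confidence interval, which will show how large a difference 11 versus 17 patients can exclude.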